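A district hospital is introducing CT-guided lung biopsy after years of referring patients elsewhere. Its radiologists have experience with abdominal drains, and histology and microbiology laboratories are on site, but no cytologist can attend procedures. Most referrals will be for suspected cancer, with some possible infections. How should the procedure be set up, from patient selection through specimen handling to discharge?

Use coaxial core biopsy, which works well without a cytologist. Have one or two radiologists train at the referral center, then begin with supervised cases of peripheral lesions over 2 cm.

- Select patients at the multidisciplinary meeting with contrast CT, ideally PET, and spirometry. Prefer an accessible node or metastasis, and refer central lesions, severe emphysema, pulmonary hypertension or a single lung.
- Require platelets above 50 × 10⁹/L, INR at most 1.5, and an antithrombotic plan. Consent for pneumothorax (about 25%), drainage (about 6%), hemoptysis, and rare air embolism or death.
- Use local anesthetic and a 19G introducer with a 20G gun. Cross the pleura once, avoid fissures and bullae, keep the hub covered, and take three to five cores from viable tissue.
- Fix cores in formalin, in two blocks to preserve tissue for sequencing. If infection is possible, first put one in sterile saline for bacterial, fungal and mycobacterial culture.
- Before withdrawing, if the patient is stable, aspirate through the introducer with a 10 mL syringe. Keep some unfixed for culture and tuberculosis PCR where relevant. Put the rest in formalin for a cell block, which can catch cancers the cores miss.
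- Rescan, position biopsy side down, and observe for up to four hours, with a radiograph before discharge. Send stable patients with no significant pneumothorax home with an escort, emergency instructions and advice on flying.

Book morning slots, keep oxygen, suction and a chest drain in the room, and rehearse emergencies. Audit yield (aiming for about 90%) and complications, and review every benign result against the imaging. Record cell block results separately, since their benefit without an attending cytologist is uncertain.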